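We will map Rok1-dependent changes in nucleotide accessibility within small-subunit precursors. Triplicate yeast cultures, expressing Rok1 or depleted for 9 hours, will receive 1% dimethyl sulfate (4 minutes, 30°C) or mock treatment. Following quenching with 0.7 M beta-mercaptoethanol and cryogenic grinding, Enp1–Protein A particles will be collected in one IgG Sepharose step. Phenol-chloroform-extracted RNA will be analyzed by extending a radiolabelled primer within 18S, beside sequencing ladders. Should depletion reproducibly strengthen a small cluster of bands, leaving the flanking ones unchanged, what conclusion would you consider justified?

Stronger DMS-dependent stops would indicate that a few adenines or cytosines become more exposed in Enp1-associated precursors when Rok1 is depleted. The mock lanes identify breaks and natural stops, while unchanged flanking bands argue against differences in loading or DMS dose.

Mature 18S contains the same primer site, so carryover could contribute to the signal. Mature subunits outnumber precursors by very roughly a hundredfold, but Enp1 is absent from them, and IgG capture typically enriches its target by hundreds of times or more. Some will remain, and a background shared by both preparations would dilute a difference. To create this one, mature RNA would have to make up a substantially larger share after depletion in every replicate, while matching the precursor pattern at all the flanking positions. Masking would be a much greater concern had you seen no change.

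The straightforward reading holds. Rok1 depletion, directly or indirectly, increases local nucleotide accessibility in the Enp1-bound precursor population, consistent with altered base pairing or lost protection at that site.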